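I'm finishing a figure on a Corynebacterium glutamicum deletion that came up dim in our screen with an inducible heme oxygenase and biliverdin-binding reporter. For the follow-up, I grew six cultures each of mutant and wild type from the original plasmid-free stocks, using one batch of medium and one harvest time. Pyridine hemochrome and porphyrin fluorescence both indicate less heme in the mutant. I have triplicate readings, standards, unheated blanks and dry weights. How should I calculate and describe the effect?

A quick test on all eighteen readings per strain would overstate your precision, because you have six independent cultures. The comparison itself is sound.

Reporters like yours cause trouble when the chemically assayed cells still carry them. The oxygenase consumes heme, may be made without inducer, and can affect genotypes so differently that their order reverses. Your follow-up cultures came from plasmid-free stocks, so that cannot explain these measurements. Proceed with an ordinary two-strain analysis.

1. Convert the hemochrome readings to heme concentrations using your standards, allowing for dilution.
2. For porphyrin fluorescence, subtract each unheated blank from its heated sample before applying the standard curve. Heating strips iron from heme to make it fluorescent, and the blank accounts for porphyrin that was already there.
3. Convert concentrations to amounts and divide by the dry weight each sample represents. Average the triplicates, leaving six values per strain for each assay.
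4. Take natural logs and subtract the wild-type mean from the mutant mean. Obtain a 95% Welch confidence interval for that difference.
5. Exponentiate the difference and both limits. This gives the mutant-to-wild-type heme ratio, R, and its interval. The percentage decrease is 100 × (1 − R).
6. Plot all six cultures per strain, with a separate panel for each assay. Check that the two assays still agree in direction after blank subtraction and normalization.

If both intervals fall below one, write that the deletion lowers total cellular heme in this medium at this harvest time, and give both estimates. State in the legend that the measured strains carried no plasmid. You can describe the screen as the way you found the candidate, while taking the effect size from the chemical assays. This claim requires no further reporter experiments.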